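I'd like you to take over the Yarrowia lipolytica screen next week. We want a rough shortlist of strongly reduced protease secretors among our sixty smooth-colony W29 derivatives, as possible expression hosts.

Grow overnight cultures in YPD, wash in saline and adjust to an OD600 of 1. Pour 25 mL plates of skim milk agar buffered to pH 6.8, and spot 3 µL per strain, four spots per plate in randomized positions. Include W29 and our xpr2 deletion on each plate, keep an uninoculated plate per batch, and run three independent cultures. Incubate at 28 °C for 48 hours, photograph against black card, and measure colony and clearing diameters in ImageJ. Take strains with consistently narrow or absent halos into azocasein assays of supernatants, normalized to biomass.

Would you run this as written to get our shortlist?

The costly error in this screen would be a poor secretor that still produces a convincing halo, since that strain would never reach the azocasein assay. This could happen if another activity cleared the milk. Yarrowia has an acid protease as well as the alkaline protease encoded by XPR2, but buffering at pH 6.8 favors production of the alkaline enzyme and limits changes in casein solubility caused by secreted acids. Skim milk offers lipases very little fat, and the xpr2 deletion on every plate would show any substantial background clearing.

A neighbor's halo could also conceal a negative strain. Four spots on a standard plate can sit roughly three centimeters apart, however, and randomized positions across three cultures make repeated masking unlikely. The fixed agar volume keeps depth comparable, while W29 will show whether 48 hours gives enough clearing to recognize a strong reduction.

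The opposite error is a small halo from a strain that secretes normally. Slow growth could cause this even with both reference strains behaving perfectly, particularly if a derivative has a nutritional requirement that milk supplies poorly. Matched inocula and recorded colony diameters should expose the obvious cases, and the supernatant assay normalized to biomass addresses the rest. Filamentous spreading could cover a halo, but smooth-colony strains make that less likely, and the cost would only be an extra assay. Washing removes enzyme and peptone carried over from YPD.

Finally, a strain that looks negative near neutrality might still release acid protease in an acidic fermentation, or might secrete all proteins poorly. Both possibilities matter when choosing a production host, but neither undermines a rough shortlist of reduced protease secretors.

The screen should be run as written. The risk of missing a strongly reduced secretor under these conditions appears low, and the likeliest false hits are covered by the planned follow-up, so there is good reason for confidence in the resulting shortlist.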